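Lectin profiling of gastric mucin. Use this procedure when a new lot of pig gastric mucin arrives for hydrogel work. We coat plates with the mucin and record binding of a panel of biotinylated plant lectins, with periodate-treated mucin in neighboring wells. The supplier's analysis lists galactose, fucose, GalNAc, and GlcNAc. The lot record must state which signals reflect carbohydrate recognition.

1. Write a separate prediction for each lectin. Periodate spares residues lacking vicinal diols, including 3-substituted galactose and GalNAc, so treated wells cannot serve as sugar-free blanks. Strong binding to terminal sugars should drop, while weak binding may grow.

2. Coat untreated and mock-treated mucin beside a periodate dose series. Outer damage may expose inner residues, although this mechanism is unproven and the direction must be checked for mucin.

3. Include a PNGase F digest and a matching enzyme-free sample. Expect little difference, because mucin carries mostly O-glycans, which this enzyme leaves attached.

4. Probe every coating with the whole panel, since losing one lectin's signal says little about other sugars.

5. Investigate any increase. Test that lectin on an oxidized glycoprotein it normally ignores, reduce leftover aldehydes, and add competing sugar to oxidized mucin wells. A selective gain that survives reduction and yields to sugar argues against aldehyde capture.

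6. Record both treatments as partial. Never classify a signal as carbohydrate-independent merely because it persisted or grew.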